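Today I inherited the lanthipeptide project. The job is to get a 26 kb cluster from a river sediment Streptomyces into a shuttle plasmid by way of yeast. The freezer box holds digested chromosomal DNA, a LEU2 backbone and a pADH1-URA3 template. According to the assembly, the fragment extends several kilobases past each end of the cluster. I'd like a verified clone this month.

My first instinct is to tuck 50 bp hooks behind the promoter. They sometimes work, but I could lose the month to blank plates. Kilobase arms won't fit that roughly 130 bp space, and without URA3 I'd mainly collect recircularized backbone.

However, only the cut has to be between promoter and gene. The arms can flank the whole cassette. Then rejoined vector makes Ura3 and dies on 5-FOA, while the incoming cluster displaces the marker.

So I need two 1 kb boundary PCRs, placed to keep all upstream regulatory DNA. Overlap assembly into the LEU2 backbone will give left arm, pADH1, short PmeI linker, URA3, right arm, with both arms facing as they do in the genome. I must check that PmeI cuts only once.

I'll linearize, combine 0.1–0.2 µg with 2–4 µg chromosomal digest, and plate transformed spheroplasts without leucine on 1 mg/ml 5-FOA. With so little precedent, I can't predict yield. Even a lone colony gets both end PCRs, a central PCR and restriction analysis.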